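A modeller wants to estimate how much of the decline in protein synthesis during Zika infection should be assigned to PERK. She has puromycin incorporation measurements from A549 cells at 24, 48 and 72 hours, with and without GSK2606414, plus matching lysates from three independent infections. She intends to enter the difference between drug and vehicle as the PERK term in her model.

That difference contains everything the drug changes, so calling it PERK requires evidence about the other sensors at the same hour.

Consider how a band arises. Phospho-IRE1α signal is proportional to the amount of IRE1α multiplied by the fraction phosphorylated. Total signal is proportional to the amount alone. Their quotient, R, therefore tracks the phosphorylated fraction, multiplied by a detection constant. For samples blotted together, dividing drug by vehicle cancels the constant:

Percent inhibition = 100 × (1 − R with drug / R with vehicle).

Inspect the totals too, since a shrinking denominator inflates R.

Nothing makes this quantity constant over time. In this system, expect roughly zero at 24 hours and partial inhibition at 48 and 72, while PERK's band shift is blocked throughout. Hence both sensors must be read at every harvest, which also checks a pattern that rests on limited evidence. ATF4 and spliced XBP1 are unsuitable proxies because they decay while sensor phosphorylation persists.

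Titration would isolate PERK only if the two dose responses separated, which should not be expected here. Wherever both sensors fall, she should label the term as a drug effect until PERK depletion or an unrelated inhibitor supports the assignment.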